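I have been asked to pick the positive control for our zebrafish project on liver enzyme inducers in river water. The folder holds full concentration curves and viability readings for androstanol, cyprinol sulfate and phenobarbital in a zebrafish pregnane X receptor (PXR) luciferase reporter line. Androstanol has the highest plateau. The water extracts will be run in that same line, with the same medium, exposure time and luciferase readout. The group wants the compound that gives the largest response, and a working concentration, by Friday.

A reporter ranking becomes unreliable when it is used to predict maximal enzyme activity in primary hepatocytes. There, millimolar phenobarbital can outdo androstanol, possibly because liver cells clear steroids and bile salts faster, though that explanation is untested. But our extracts are going into the very line that produced these curves, under the same conditions. I am using luciferase to predict luciferase, and any loss of compound is already reflected in the data. I can rank by the plateaus as usual.

First, I will exclude concentrations that reduced viability and express each remaining signal relative to the vehicle wells on its plate.

Second, I will fit signal = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the Hill slope. I will check that the measured points support each plateau and that the replicates agree.

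Third, I will take the compound with the highest fitted maximum, which from these curves is androstanol.

Fourth, I will choose a concentration near the top of its curve, where small pipetting errors hardly change the signal. The concentration giving 90% of the rise is EC50 × 9^(1/n). I will use the lowest tested concentration at or above that value, provided the compound stays dissolved and the cells stay healthy.

Fifth, I will put replicate androstanol and vehicle wells on every plate, with the solvent matched to the extracts. Each extract can then be reported as a percentage of the control response, using 100 × (extract − vehicle)/(control − vehicle).

Finally, I will aliquot one stock and chart the control response from plate to plate to catch drift. The existing curves are enough to make the choice, so on Friday I will recommend androstanol at that concentration.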